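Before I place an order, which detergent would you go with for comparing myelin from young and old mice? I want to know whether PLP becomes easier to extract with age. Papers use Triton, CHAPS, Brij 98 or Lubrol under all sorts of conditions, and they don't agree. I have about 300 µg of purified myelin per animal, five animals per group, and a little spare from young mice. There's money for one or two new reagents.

I'd buy CHAPS. PLP is largely resistant to it in the cold, in a cholesterol-dependent way, so you have room to see increased extraction. Make Triton X-100 your second, which you may already have, as a harsher comparison. Skip Brij 98 and Lubrol, which extract less selectively.

The papers disagree partly because temperature and detergent-to-membrane ratio matter so much, so compare a short concentration series. Use the spare young myelin to try 5, 10, 20 and 40 mM CHAPS, with 10 µg protein in 50 µl of Tris-buffered saline with EDTA and protease inhibitors. Extract for 30 minutes on ice, then spin at 100,000 g for 30 minutes at 4°C. Include a no-detergent tube, and check for floating material, since myelin is buoyant.

Choose three concentrations around the point where a quarter to half of the PLP dissolves. If CHAPS barely releases any, the cold could hide an age difference, so switch to Triton (0.1 to 1%) or pilot a few warmer extractions on the spare myelin. Around 20°C is only a starting guess for CHAPS and myelin, so find where PLP begins to dissolve and hold that temperature fixed. Duplicates plus input and no-detergent controls will use under 100 µg per mouse. Process both ages together, blot equal proportions of supernatant and pellet, and compare the percentage soluble per animal.

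Don't boil the samples, because PLP aggregates. Warm them in SDS buffer at 37°C instead, and load only about 0.5 µg of myelin protein equivalent, as PLP saturates blots easily. Any leftover money is best spent on a cholesterol assay, since lipid differences with age could explain a shift.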